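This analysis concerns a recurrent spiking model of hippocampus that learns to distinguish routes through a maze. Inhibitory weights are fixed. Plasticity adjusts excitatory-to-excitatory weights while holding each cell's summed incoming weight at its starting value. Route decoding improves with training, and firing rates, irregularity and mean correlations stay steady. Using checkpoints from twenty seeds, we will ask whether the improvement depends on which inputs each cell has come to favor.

We will use a standard weight shuffle. That test becomes misleading when plasticity shifts overall excitation/inhibition balance and fits inhibition to individual cells. The gain may then come from balance alone, while shuffling causes separate damage by leaving some cells under-inhibited. Such cases call for an untrained random network set to the final balance.

In this model, every cell ends training with the excitatory and inhibitory totals it began with. A network rescaled to the final balance would simply be another initial network, so we will not add one.

For each seed, we will repeatedly permute the plastic weights among each cell's existing excitatory inputs. This preserves its totals while removing its learned preferences. We will freeze the weights, present the same routes, and record the usual firing statistics. Initial, trained and permuted networks will each receive a newly fitted decoder, evaluated on held-out runs.

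We will report trained minus permuted accuracy, with an interval across seeds. A fall toward initial performance will be taken as evidence that the improvement depends on the learned arrangement.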